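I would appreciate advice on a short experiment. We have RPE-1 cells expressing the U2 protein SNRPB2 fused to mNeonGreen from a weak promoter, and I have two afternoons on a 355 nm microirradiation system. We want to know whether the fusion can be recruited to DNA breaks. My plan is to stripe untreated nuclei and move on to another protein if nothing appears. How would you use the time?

Add dishes pretreated for about an hour with 50 μM DRB or, separately, 100 nM spliceostatin A, and compare them with vehicle. A weakly expressed splicing factor may be so occupied by splicing that almost none can reach the track. Blocking transcription or splicing can free it, so an untreated blank is a poor reason to move on. Avoid day-long treatments, which can deplete repair proteins.

On the second afternoon, supply a surplus by transient expression, aiming for two to four times your line's predamage brightness. Include the fluorophore alone.

Film immediately at fixed laser settings. Using background-subtracted values, divide the track's after-to-before ratio by the nucleus's after-to-before ratio. Judge departures from one against undamaged regions, and look for dips too, since inhibition can also strengthen exclusion.

Stripes with both drugs and higher expression would suggest a limiting free pool. The evidence for that explanation comes from SNRPA1 in U2OS, so check that the drugs speed photobleaching recovery in your undamaged nuclei. Whether endogenous SNRPB2 normally accumulates would remain open.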